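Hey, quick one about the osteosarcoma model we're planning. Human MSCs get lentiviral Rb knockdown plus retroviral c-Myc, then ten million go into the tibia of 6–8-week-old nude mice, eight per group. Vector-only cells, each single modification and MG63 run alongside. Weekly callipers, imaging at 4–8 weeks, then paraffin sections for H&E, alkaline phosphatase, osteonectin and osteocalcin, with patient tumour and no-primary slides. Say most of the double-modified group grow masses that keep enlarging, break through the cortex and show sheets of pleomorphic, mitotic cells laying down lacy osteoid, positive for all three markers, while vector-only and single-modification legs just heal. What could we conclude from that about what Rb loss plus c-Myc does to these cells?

If this conclusion later proved wrong despite clean controls, where would I look? My first thought is the origin of the tissue. An injected tibia makes reactive mouse bone, which can express all three markers, and the patient and no-primary slides don't establish species. But callus matures and settles, as the control legs do here. It doesn't keep expanding through cortex as sheets of pleomorphic, mitotic cells making lacy osteoid. A mouse sarcoma arising within weeks in most animals of just one group is also very unlikely. Human-specific nuclear staining would document origin directly, and I'd expect it to be positive.

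Further back, I reach the cultures. Viral insertion or expansion could select a clone with an extra lesion, such as p53 loss, which the other arms wouldn't reveal. That could limit a claim that exactly two changes always suffice, but with both single modifications failing, the combination remains the best explanation. MG63 contamination seems less plausible still, since it would have to affect only that arm, and MG63 is generally poor at forming osteoid-producing tumours.

I would conclude that Rb knockdown and c-Myc overexpression cooperate to transform these human MSCs into cells that form locally invasive osteosarcoma-like tumours in the nude mouse tibia, while neither alone does so over the period observed. Malignant cells producing osteoid are the defining evidence, with the markers in support. That makes a sound model, although it doesn't establish metastatic ability or that patients' tumours arise by this route.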